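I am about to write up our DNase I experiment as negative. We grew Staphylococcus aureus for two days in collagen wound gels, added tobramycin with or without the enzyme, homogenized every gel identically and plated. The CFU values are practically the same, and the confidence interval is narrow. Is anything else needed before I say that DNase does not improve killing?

Yes. DNase can separate clusters that survive homogenization, so fewer survivors could give just as many colonies. Repeat with vehicle and DNase-only gels added, counting rinses too. A rise with DNase alone suggests dispersal. Check all homogenates microscopically. If clumping differs, wash out the tobramycin and mildly sonicate portions from every arm until counts plateau and particle sizes match, verifying that this spares dispersed cells. Only at matched dispersion do equal counts mean no detectable extra killing. Meanwhile, write that recoverable CFU did not differ and that masking remains untested.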